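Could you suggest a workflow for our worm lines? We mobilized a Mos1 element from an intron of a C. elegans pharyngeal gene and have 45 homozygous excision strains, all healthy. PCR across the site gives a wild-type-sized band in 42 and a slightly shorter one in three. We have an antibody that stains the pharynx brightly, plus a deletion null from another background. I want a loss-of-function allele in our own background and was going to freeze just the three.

Keep all 45 and stain them before choosing. Your PCR reports only the distance between two primers. A strain can lose the element completely, retain every exon and still lack protein because of a small or distant lesion.

First confirm that the pharyngeal signal disappears in your null. Process every strain alongside null and wild-type worms, and take unsaturated images. Let S be mean pharyngeal intensity minus background from the same image, and calculate (S_strain − S_null)/(S_wildtype − S_null). Retain strains that repeatedly fall below the spread of wild-type animals, whatever their band size.

Cross those to the null, comparing staining and any measurable phenotype with the corresponding heterozygotes. Keep those that fail to complement, and test cDNA rescue. Then sequence the entire locus, introns included, against the parent and a precise excision. That excision qualifies as a control only if its protein and phenotype are normal.

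The precedent is a single Drosophila Minos allele, so the frequency in worms is unknown. Staining your 42 strains checks it directly.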